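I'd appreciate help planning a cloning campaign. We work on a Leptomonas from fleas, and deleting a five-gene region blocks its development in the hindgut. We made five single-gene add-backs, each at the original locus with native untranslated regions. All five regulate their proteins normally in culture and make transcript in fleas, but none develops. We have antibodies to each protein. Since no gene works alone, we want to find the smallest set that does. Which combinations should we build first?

The natural first move is to build all ten pairs, but that assumes each single gene has had a fair test. Trypanosomatids regulate protein abundance largely after transcription, and an add-back that passes your checks can still lack detectable protein inside the insect. One gene might be enough, and your pairs could inherit the same expression fault. The evidence for such failures is narrow and their frequency unknown, so use your antibodies to find out before cloning combinations.

1. Restore the entire region as one piece, preserving order and spacing and ideally matching copy number. Genes reassembled from separate constructs may fail where the intact region works.
2. Infect fleas with this line, wild type, the deletion and your single add-backs at the same time.
3. Collect hindguts when wild type makes each protein. Where expression starts early enough, also collect before development differs between lines.
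4. Run immunofluorescence on those parasites, with cultured add-back cells stained and imaged identically. Gut homogenate and sugar medium can miss the loss, so use real infections.
5. Set background with deletion cells from fleas. Sort cells into stages by morphology alone, and compare brightness and the proportion stained within each stage.
6. Accept a line only if its protein has the right timing and location, at a level similar to the rescuing whole-region line. Transcript cannot earn a pass.

Provided the whole region rescues, each accepted line identifies a gene that really is insufficient in this background and belongs in your combinations. A line lacking protein at a stage where controls have it needs a different construct, although unregulated episomal expression can mislead too. A line that never reaches the expressing stage is ambiguous, since the missing protein could explain the block or follow from it. Keep both kinds as unresolved single-gene candidates, and stain any combination that later fails in the same way.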